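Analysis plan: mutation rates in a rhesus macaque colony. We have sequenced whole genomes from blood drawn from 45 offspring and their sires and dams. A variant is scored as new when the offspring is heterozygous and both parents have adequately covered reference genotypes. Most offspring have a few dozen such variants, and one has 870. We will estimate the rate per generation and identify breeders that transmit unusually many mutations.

Resequencing the unusual offspring is the natural first check, but inherited variants would pass it too. If cells carrying a deletion dominate a parent's blood, alleles transmitted on that haplotype look new.

We will therefore plot the 870 calls by position before estimating any rate. Within any cluster, we will compare each parent's ratio of heterozygous to homozygous genotypes with other animals and seek stray alternate reads. If a parent has lost heterozygosity, we will mask the region and recount. Only a remaining genome-wide excess could implicate a breeder's germline.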